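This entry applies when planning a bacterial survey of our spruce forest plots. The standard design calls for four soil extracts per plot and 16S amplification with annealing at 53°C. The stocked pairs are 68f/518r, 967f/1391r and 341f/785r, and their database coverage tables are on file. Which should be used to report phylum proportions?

People usually consult coverage alone, which can point the wrong way: 967f/1391r covers Bacteroidetes poorly on paper but overrepresents them against qPCR in these conditions.

1. Record mismatch counts beside weighted scores, because counts can predict sequencing better.
2. Sequence identical extracts with each pair and measure group-to-total copy ratios by qPCR, for an independent comparison.
3. Flag surpluses and shortfalls exceeding replicate variation, because both distort proportions.
4. Report a surplus as "higher than qPCR." Claiming "more efficient amplification" overreaches, as qPCR might read low.
5. Use 341f/785r unless these checks favor another pair.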